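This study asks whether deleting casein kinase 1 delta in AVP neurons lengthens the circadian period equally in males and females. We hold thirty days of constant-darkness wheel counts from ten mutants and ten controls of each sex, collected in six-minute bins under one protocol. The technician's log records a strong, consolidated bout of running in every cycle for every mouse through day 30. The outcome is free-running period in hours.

Most analysts would begin by estimating one period per mouse from the whole record and comparing the groups. That is the right analysis here.

It becomes misleading when a rhythm fades during recording. Deleting Bmal1 in AVP neurons, for instance, usually spares a weak home-cage rhythm, while wheel rhythms mostly disappear after around 10–20 days of darkness. Wheels cannot be assumed to rescue such animals, and early cycles can disguise their later state. Our mice all kept strong, consolidated cycles through day 30, well beyond that interval. Period changes in robust mutants also tend to agree between wheels and motion sensors. We will therefore use the existing records without adding a cohort or a separate persistence analysis.

First, we will plot double-plotted actograms and mark equipment outages, with genotype and sex concealed from the analyst.

Second, we will calculate a chi-square periodogram for days 1–30 in each mouse, searching from 20 to 28 hours. The peak furthest above the significance line will define its period.

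Third, we will fit a straight line to activity onset, in elapsed hours, against cycle number. Where the slope and the periodogram estimate differ by more than 0.2 hours, we will inspect the record for missing counts or misplaced onsets.

Fourth, we will fit a linear model of period with genotype, sex and their interaction. The interaction answers the study question: it equals the mutant-minus-control difference in females minus that difference in males. We will report it with a 95% confidence interval and will not treat a nonsignificant result as proof of equality.

Finally, we will plot every animal's period. We anticipate lengthening of a little under an hour, but findings are not uniform across laboratories, so readers should check that figure against our concurrent controls and their own. Our conclusions will concern behavioral period only.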